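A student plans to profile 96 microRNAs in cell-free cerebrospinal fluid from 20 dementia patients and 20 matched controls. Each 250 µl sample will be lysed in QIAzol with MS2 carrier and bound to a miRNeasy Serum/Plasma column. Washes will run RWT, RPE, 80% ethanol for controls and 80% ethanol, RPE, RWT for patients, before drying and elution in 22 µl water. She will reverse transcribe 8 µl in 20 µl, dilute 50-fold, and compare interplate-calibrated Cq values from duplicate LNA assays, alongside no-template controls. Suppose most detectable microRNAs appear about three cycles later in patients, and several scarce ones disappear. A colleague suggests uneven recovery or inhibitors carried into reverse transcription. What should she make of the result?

Three cycles means roughly eightfold less signal across most of the panel. Scarce targets would disappear under any general loss of that size, so we should look first for something that acts on the whole sample.

The column method relies on its wash order. RWT contains a guanidine salt that helps remove protein, and RPE and 80% ethanol then clear that salt. Our controls get this sequence, but our patients get RWT last. Drying removes ethanol while leaving the salt, which dissolves into the eluate. As a rough illustration, one microlitre of retained wash at around molar strength gives about 45 mM in 22 µl. The eluate makes up 40% of the reverse transcription, so we could have tens of millimolar there, enough to make impaired enzyme activity credible. The 50-fold dilution protects the PCR, but it cannot restore cDNA that was never made.

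The kit was also designed for serum and plasma, which generally provide more microRNA and so more margin for losses. Cell-free cerebrospinal fluid starts near the detection limit, so inhibition or poorer recovery readily turns a weak signal into an absent one. MS2 helps recovery but does not remove salt. Random recovery differences would hardly separate twenty patients from twenty controls, whereas the wash order follows diagnosis exactly. Neither interplate calibrators nor no-template controls would reveal this, because neither passes through the columns.

We should read the result as a probable extraction artefact, most likely guanidine carryover, and she cannot attribute it to dementia. She can confirm this by extracting one pooled sample with both wash orders, adding one synthetic RNA at lysis and another at reverse transcription to separate loss from inhibition. Normalisation cannot recover the missing targets, so she should re-extract both groups together using RWT, RPE and then 80% ethanol. If no fluid remains, cleaning up all eluates identically is a partial rescue.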